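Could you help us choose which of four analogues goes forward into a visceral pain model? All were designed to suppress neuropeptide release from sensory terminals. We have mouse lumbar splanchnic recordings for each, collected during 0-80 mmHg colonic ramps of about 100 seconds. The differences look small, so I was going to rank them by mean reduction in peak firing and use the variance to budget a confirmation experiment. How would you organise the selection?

Hold off on ranking and budgeting. Those ramps evoke no measurable substance P component, so your order could reflect noise or favour an analogue with unrelated effects on excitability. First obtain data in which release matters.

1. Add atropine and nifedipine, each at 10 µM, and infuse at 1 mL/h.
2. Obtain two stable responses to 0-40 mmHg ramps.
3. Assign each colon to one analogue, vehicle or 10 µM aprepitant. Pretreat, and maintain exposure.
4. Deliver a single 0-120 mmHg ramp, aiming for ten minutes.
5. Calculate 100 × (firing − resting firing) / (peak increase in the second 40 mmHg ramp), and integrate across pressure.

The method has had little validation, so pilot vehicle and aprepitant first, and proceed only if aprepitant reduces firing. Budget from that pilot's variance, allowing for a full effect of only about one third and smaller gaps between analogues.

Then rank by reduction in area relative to vehicle. Prefer candidates that leave compliance and brief-ramp responses intact, which makes your existing recordings a useful selectivity check.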